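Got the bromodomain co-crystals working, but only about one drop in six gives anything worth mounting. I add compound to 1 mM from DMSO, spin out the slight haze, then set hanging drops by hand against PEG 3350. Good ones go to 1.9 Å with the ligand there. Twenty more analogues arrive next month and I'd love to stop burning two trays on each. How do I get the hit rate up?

Try microseeding first, since erratic nucleation is the likeliest problem. Crush a good crystal in 50 µL of reservoir, make tenfold dilutions to 1:100,000, and add 0.2 µL per 2 µL drop, with PEG lowered by 2 to 4 percentage points. One tray with an unseeded row should identify the dilution giving a few single crystals. Freeze aliquots, as they usually cross-seed analogues.

- If drops stay erratic, the haze may mean variable compound or protein loss. Add compound to dilute protein at threefold excess, then concentrate and spin.
- To skip individual trays, soak apo crystals or spare co-crystals of your weakest binder overnight in 1 to 2 mM analogue. Check the density for leftover original ligand.

Keep compound in the cryoprotectant either way.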